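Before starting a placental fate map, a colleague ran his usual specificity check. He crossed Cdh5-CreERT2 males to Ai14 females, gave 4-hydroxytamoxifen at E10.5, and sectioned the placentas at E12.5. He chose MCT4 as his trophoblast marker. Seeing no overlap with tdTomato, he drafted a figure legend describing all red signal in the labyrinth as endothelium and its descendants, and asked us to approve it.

Add MCT1 to the stain before approving the legend. MCT4 marks only syncytiotrophoblast layer II, the very layer this driver spares, so his check was bound to look clean. MCT1 marks layer I, which does become labeled, as do sinusoidal trophoblast giant cells. Red signal therefore surrounds maternal blood as well as marking most fetal endothelium and around 70% of hematopoietic progenitors.

Image tdTomato, MCT1 and MCT4 together by confocal microscopy, since the layers are very thin. Starting from a maternal space, expect red giant cells with large nuclei, a red MCT1 band, an MCT4 band without reporter, and finally red endothelium. Confirm that last layer with CD34 on an adjacent section, and use CD34 for any vessel measurements.

Bringing Cre through the father offers no protection, because trophoblast belongs to the conceptus and probably expresses Cdh5 itself.

This expectation rests on few placentas, and the completeness of trophoblast labeling is unknown. He should divide tdTomato-positive MCT1 length by total MCT1 length in his own sections and revise the legend accordingly.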